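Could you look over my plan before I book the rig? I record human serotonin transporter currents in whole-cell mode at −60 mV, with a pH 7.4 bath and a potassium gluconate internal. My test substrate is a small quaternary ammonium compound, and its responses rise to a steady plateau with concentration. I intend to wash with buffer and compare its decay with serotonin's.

Go ahead as planned. Washout misleads when a lipophilic amine enters cells as a neutral base, then leaks back and rebinds. Such compounds call for pH 5.5 and a direct switch into saturating blocker. Yours is permanently charged, so it has no neutral form for acid to suppress.

Stay at pH 7.4, apply a nearly saturating concentration for 5 seconds, and wash with buffer. Fit single exponentials for both substrates and report your ionic conditions. Washout findings are mixed across labs, so check that your own solution exchange finishes within 100 ms.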